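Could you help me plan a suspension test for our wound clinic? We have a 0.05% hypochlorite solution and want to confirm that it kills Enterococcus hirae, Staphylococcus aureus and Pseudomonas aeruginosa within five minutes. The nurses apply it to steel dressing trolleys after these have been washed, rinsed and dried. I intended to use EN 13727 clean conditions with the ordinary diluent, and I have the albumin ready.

Your intended conditions fit the job. Low albumin exaggerates chlorine's performance when the result is meant to predict killing in wound exudate, whose protein fragments probably use up the chlorine. Your solution goes onto washed steel, so there is no exudate to imitate. The clean condition was designed for such use.

1. Measure the available chlorine, and prepare each organism in standard diluent at 1.5–5 × 10^8 CFU/mL.
2. Let one part of suspension stand with one part of 3 g/L bovine serum albumin for two minutes at 20 °C.
3. Add eight parts of disinfectant, recording that it is tested at 80% of its supplied strength.
4. After five minutes, stop the reaction with a validated thiosulfate-containing neutralizer and plate for survivors.
5. Run the normal controls for test conditions, neutralizer toxicity and effective neutralization.
6. Subtract the log10 survivor count from the log10 initial count in the mixture, looking for a reduction of at least 5 for every organism.

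Report the outcome as bactericidal activity in suspension under clean conditions.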